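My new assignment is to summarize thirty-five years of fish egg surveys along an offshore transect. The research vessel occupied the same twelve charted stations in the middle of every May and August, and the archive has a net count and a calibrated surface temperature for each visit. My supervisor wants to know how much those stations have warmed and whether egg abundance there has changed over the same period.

Could the ship's coverage distort my trend? That happens when open-ocean routes wander over decades, and the bias can outweigh warming despite latitude and month adjustments. I would then fit identical temperature models to sampled cells and the whole regional grid.

Here, though, positions and months never changed, no visits are missing, and my claims concern only these stations. I can use the ordinary analysis: temperature = station effect + month effect + b × year + error. I will model egg counts with those predictors too, allowing for correlated observations.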